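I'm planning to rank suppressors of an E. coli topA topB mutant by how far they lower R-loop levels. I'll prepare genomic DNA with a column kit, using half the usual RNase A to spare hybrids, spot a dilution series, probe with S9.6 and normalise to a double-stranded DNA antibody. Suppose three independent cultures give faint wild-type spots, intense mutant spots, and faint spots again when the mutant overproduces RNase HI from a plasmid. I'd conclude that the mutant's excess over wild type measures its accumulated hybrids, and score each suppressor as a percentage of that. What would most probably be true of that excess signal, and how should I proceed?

The conventional reading is persuasive at first. Losing topoisomerases I and III favours R-loops, S9.6 binds hybrids, and RNase HI overproduction removes the signal. Three cultures make chance unlikely, and the DNA antibody corrects for loading.

Could the intense spots nevertheless contain much besides hybrids? S9.6 also binds double-stranded RNA. Silica columns can retain RNA, and duplex RNA resists RNase A relatively well, especially in salt, so halving the enzyme makes carryover more likely. Normalising to DNA would not correct this. The faint wild type excludes a large background common to all strains, but says nothing about RNA that accumulates specifically in the mutant. That is plausible here, since disturbed supercoiling, abnormal replication and stress can change transcription from both strands and disrupt RNA processing.

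The plasmid control seems to answer this, because RNase HI does not digest RNA duplexes. However, it acts in living cells, where it relieves the underlying defect and improves growth. Any duplex RNA produced as a consequence of R-loop stress would disappear along with the hybrids. Both accounts therefore predict the same faint, intense and faint pattern. Suppressors that alter transcription or RNA turnover could then lower the two components unequally and be ranked wrongly.

The excess most probably includes real hybrids, but there is a substantial risk that double-stranded RNA supplies part of it, possibly most. These data cannot establish the proportion, so the raw excess should not define one hundred percent.

Proceed with two additions. First, treat every purified preparation with RNase III under conditions that spare hybrids. Second, split each into aliquots incubated with or without RNase H before spotting. Take the difference between those aliquots, normalised to DNA within the linear range, as the hybrid signal, and express each suppressor's excess over wild type as a percentage of the mutant's corrected excess.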